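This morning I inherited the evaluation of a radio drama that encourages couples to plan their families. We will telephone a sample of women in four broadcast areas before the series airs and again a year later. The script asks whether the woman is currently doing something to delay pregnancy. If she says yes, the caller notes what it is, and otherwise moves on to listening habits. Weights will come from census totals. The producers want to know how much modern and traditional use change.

What bothers me is that a woman with an implant could say no this year and mention it next year, and I would count her as a new user. Clinic methods are not reliably volunteered. Asking about them by name can add several points to modern prevalence, sometimes ten or so, and can double implant and injectable reports in certain places. That could be as large as anything the drama achieves.

Here is what both rounds need.

First, I will remove the skip. Whatever a woman says initially, the caller must describe and ask about all remaining methods, long-acting ones included. This matters more than anything I do afterward.

Second, I will replace "currently" with "in the past month" and save initial and prompted responses as separate variables.

Third, I will register the classification in advance, with periodic abstinence and withdrawal as the only traditional methods.

Fourth, within each round I will compute weighted proportions for exclusively modern use (M), exclusively traditional use (T), concurrent use (C) and no use, with and without the prompted responses.

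Fifth, I will report what prompting adds, in percentage points, under both counting rules. Modern use gains ΔM + ΔC either way. My hypothesis uses most-effective-method coding, where that should beat the traditional gain of ΔT. Any-use coding gives traditional methods ΔT + ΔC, and the modern gain may still be comparable.

Sixth, I will reconcile the decline in nonuse with ΔM + ΔC + ΔT, and tabulate initial against final categories to distinguish overlooked users from additional methods.

Seventh, since experience elsewhere is mixed and may not carry over to telephone calls, I will test the script before launch and inspect every method by area. Prompting may also invite false positives, so sharp implant or injectable rises will trigger caller comparisons and questions about insertion or injection dates.

The producers' estimate of change will then compare the two fully prompted rounds.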